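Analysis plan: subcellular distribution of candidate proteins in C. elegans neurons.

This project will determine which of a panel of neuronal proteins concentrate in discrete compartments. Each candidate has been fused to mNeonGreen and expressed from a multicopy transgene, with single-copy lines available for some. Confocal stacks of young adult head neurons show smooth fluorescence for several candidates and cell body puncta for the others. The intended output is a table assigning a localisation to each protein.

Every punctate candidate will initially be listed as a possible tag aggregate. Despite being monomeric in vitro, mNeonGreen can assemble into largely immobile foci in these cell bodies without a partner protein. The effect weakens but persists at single copy, so neither reduced expression nor a change of terminus will count as validation.

A compartment will be assigned only when three criteria are met.

1. Comparable puncta must be absent from animals expressing mNeonGreen alone, matched for promoter, expression level, neurons and age. We will score size and frequency per animal in unsaturated images.
2. Puncta must persist when the tag is replaced with monomeric EYFP, which remains diffuse on its own. We will verify A206K and compare both fusions at similar, near-native expression. We will not substitute mCherry or ordinary EYFP, as both can form foci.
3. Puncta must agree with a compartment marker or antibody staining.

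Evidence for this artefact is limited, and its frequency and relevance to endogenous fusions are unknown. Our own controls will therefore establish the background rate.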